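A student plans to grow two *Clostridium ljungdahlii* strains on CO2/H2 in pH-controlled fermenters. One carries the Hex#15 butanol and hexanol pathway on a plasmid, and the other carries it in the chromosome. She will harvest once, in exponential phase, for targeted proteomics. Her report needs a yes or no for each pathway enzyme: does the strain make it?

**1. The report needs only a yes or no. What evidence is enough?**
Reliable detection of an enzyme at any one time shows that it is made.

**2. When would one early harvest mislead?**
It misleads when picking the better producer, because similar early enzyme totals can differ nearly threefold by stationary phase. That choice needs matched antibiotic, gas and pH, early and late samples, and final titers to decide.

**3. Should she change her plan?**
No, because later changes cannot undo a detection. She should harvest once and, if every enzyme appears, report them all as made.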